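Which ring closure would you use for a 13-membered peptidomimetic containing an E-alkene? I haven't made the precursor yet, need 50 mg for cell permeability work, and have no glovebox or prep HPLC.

I'd use macrolactamization with the E-alkene already installed, because metathesis often gives E/Z mixtures that are hard to separate without HPLC.

1. Buy the E building block or make it by olefination, and prepare about 300 mg of precursor.
2. Close at an unhindered primary amine, ideally onto an acid that cannot epimerize.
3. Add the precursor over four hours to HATU (1.5 equivalents) and DIPEA (4 equivalents) in dichloromethane/DMF, finishing at 1 mM. Try 10 mg first and check for dimer by LC-MS.
4. Purify by flash chromatography and trituration, checking by NMR for residual tetramethylurea.

If the alkene is conjugated to a carbonyl, intramolecular Horner–Wadsworth–Emmons with lithium chloride and DIPEA is a good alternative, usually E-selective and needing only a nitrogen line.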